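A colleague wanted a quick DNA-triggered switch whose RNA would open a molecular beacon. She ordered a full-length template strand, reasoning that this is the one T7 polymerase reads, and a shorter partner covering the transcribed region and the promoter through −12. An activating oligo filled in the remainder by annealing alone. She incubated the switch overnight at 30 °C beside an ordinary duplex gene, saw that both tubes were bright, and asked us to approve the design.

The design should be reversed. Her activator leaves a non-template nick, which roughly doubles RNA-driven response times, while a template nick at −12 behaves much like an intact promoter. Overnight brightness hides this because the beacon saturates.

She should make the non-template strand continuous, including an upstream docking arm, and place the template strand's 3′ end at −12. The activator, added at least equimolar, then completes the template strand. Because the ranking is better established than the ratio, she should record half-response times for both layouts with intact and activator-free controls.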